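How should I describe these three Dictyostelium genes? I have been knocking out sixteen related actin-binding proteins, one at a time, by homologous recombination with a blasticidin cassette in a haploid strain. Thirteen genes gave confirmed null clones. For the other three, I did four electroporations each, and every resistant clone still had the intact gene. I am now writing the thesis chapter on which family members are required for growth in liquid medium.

The usual move is to electroporate once more and then write "probably essential". However, a fifth attempt uses the same homology arms at the same locus, so it inherits whatever may have spoiled the first four. Write "undetermined, no null clones recovered", and don't count these three as required.

The reason is that related proteins often cover for one another, so lethal knockouts may be rarer than targeting failures. Assuming essential genes never give nulls, the share of failed targets that are essential is p / [p + (1 − p)f], where p is the fraction of essential genes and f is how often dispensable ones fail. Purely for illustration, p = 0.05 and f = 0.15 give about one in four. Rates won't necessarily transfer between systems, so estimate f from your lab's attempts on genes with known viable nulls.

To settle it, first look for verified mutants from other labs. Otherwise, build conditional alleles, confirm inactivation, and compare growth with uninduced controls, ideally in independent clones. Be wary of knockdown alone. Reserve "essential" for genes whose verified loss halts growth in your medium.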